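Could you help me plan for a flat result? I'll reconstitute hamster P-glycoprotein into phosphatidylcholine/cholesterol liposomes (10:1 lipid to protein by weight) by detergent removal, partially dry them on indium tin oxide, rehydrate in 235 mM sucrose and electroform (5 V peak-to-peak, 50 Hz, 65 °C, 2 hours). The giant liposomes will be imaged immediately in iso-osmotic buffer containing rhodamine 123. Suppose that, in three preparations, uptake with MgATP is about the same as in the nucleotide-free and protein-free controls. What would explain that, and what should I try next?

Your controls would tell you that the dye is entering passively, but they couldn't distinguish a dead pump from a working one whose contribution is too small to see. The protein-free liposomes go through the same preparation, yet that doesn't cancel damage that only protein can suffer.

The step that worries me most is two hours at 65 °C. That temperature suits high-melting lipids, but mammalian P-glycoprotein loses activity at roughly 45 to 55 °C. A bilayer and sucrose offer some protection, though hardly enough for such a long incubation. I would expect essentially complete, irreversible inactivation, with perfectly good-looking vesicles still forming.

Drying and the electric field could also cost activity. However, partial drying is used precisely because it leaves many membrane proteins functional, and a few volts across a millimetre-scale chamber imposes only a modest potential across the membranes. These steps would have to destroy nearly all the activity to explain your result, which is much less likely than heat doing so. Passive entry could hide weak pumping too, but that becomes the main question only once the protein survives preparation.

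I would therefore read a flat result as heat denaturation during electroformation, and change that step before making three preparations. Use a low-melting lipid such as POPC or egg phosphatidylcholine and electroform at room temperature or colder, or try gentle hydrogel-assisted swelling. Measure verapamil-stimulated, vanadate-sensitive ATPase activity per unit protein in the starting proteoliposomes, after drying and rehydration, and after electroformation. Include an aliquot simply held at 65 °C for two hours, which should lose activity without any drying or field. If the cool preparation retains ATPase activity but uptake stays flat, check protein incorporation into the giant vesicles and test their leakiness with an impermeant dye.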